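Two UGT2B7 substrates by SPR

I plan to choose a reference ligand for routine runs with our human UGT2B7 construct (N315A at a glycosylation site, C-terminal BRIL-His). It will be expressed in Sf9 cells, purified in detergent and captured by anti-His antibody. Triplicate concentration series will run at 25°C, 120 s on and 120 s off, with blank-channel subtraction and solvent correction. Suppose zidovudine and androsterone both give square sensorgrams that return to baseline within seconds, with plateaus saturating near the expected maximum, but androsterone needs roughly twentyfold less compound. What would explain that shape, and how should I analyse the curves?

Let's read the shape first. A return to baseline within seconds implies an off-rate of roughly 0.3 to 1 per second or faster. Equilibration during injection is at least that fast, so we get a square trace, as expected for small, modest-affinity substrates.

Bulk refractive mismatch or partitioning into detergent can also look square. However, those signals usually rise linearly with concentration, while our corrected plateaus saturate near the expected maximum for both compounds. Micelles may lower free androsterone, but that would make it look weaker, so the ranking would hold.

Could N315A destabilise the bound enzyme? It might shift affinity relative to wild type, but we need no defect to explain rapid substrate release, and near-full binding argues against much damaged protein. We are also choosing a reference for this very construct.

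We are seeing fast, reversible binding. We should average each plateau, plot it against concentration and fit the steady-state model Req = Rmax × C/(KD + C), without reporting rate constants from such brief transitions. Androsterone has a roughly twentyfold lower apparent KD in this construct and detergent, and is the natural reference, run from about 0.1 to 10 times KD. Zidovudine is a reasonable alternative if steroid solubility becomes inconvenient.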